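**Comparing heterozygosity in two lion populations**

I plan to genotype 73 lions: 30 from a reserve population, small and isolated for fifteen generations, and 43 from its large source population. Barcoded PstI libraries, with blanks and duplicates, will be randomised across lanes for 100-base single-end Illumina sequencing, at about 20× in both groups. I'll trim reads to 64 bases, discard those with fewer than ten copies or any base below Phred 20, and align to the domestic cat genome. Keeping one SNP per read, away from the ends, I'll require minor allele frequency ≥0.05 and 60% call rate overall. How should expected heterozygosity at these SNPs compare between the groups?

I start with alleles in the lions. Isolation removes about 1/(2Ne) of heterozygosity per generation, so an illustrative effective size of 25 to 50 loses roughly 14 to 26% over fifteen generations. Some alleles then disappear through mutated PstI sites, trimming or failed alignment to cat, but those losses should be similar in such closely related groups.

Could sequencing errors turn into SNPs? They would have to pass the quality and copy filters, then appear as about five to eight allele calls at one site. Random errors will rarely manage that. Systematic errors and collapsed paralogues can, but randomised lanes spread them across both groups, diluting the difference without reversing it.

I would apply the ten-copy threshold across the pooled data. Applied per lion, it would often discard true heterozygous alleles, which average only ten reads each.

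Finally, the frequency filter leaves behind rare source alleles that the reserve lost, while keeping those that drifted upwards. That narrows the gap, but rare variants carry only roughly a tenth of total heterozygosity, so I doubt it will erase it.

I expect lower heterozygosity in the reserve, plausibly by roughly 10 to 20%, depending on its effective size and founders. The values will describe these common SNPs, and will be far higher than per-base genomic heterozygosity.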